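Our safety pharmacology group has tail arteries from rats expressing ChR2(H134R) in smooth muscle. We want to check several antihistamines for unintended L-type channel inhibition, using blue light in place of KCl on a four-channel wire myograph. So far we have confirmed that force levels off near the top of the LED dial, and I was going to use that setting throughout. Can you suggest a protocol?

Let nifedipine sensitivity choose your setting. Near maximal force, arteries can contract almost normally despite L-type block, so you could wrongly clear an active drug. Calcium entering through ChR2 is the likely cause, though the evidence is pharmacological.

1. Calibrate 470 nm irradiance at the tissue in each chamber, using neutral density filters if low output is unstable.
2. Measure plateau tension after seven minutes at each intensity from 0.01 to 7 mW/mm², mostly below 0.2.
3. Repeat under 1 µM nifedipine, which should almost abolish a KCl contraction.
4. Fit both series to T = Tmax/[1 + (EL50/I)^s], where I is irradiance, EL50 its half-maximal value, and s the slope.
5. Locate the highest irradiance where blocked tension is no more than 5% of control. Test fresh rings below that, and dim further if your nifedipine controls still contract substantially.

Mouse thresholds may not transfer to rats, so rely on your own curves. Because ChR2 conducts protons and can alkalinize cells, use more than 0.1 mW/mm² only if intracellular pH holds steady. Check that each antihistamine tolerates blue light, and confirm positives by patch clamp.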